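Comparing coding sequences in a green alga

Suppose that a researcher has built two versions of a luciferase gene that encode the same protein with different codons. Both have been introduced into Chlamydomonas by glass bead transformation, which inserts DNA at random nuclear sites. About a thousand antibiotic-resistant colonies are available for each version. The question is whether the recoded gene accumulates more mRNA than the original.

The usual approach is to pool all the colonies so that position effects average out, but such pools often consist mostly of non-expressers. Depending on the construct and laboratory, the expressing fraction lies between under 5% and about 80%. In a working model, pool signal equals f × m + b, where f is that fraction, m is the expressers' mean level and b is background. When b dominates, ratios approach one however many colonies are added. RT-qPCR can then miss a difference that a sensitive, specific luciferase assay reveals.

Screening therefore comes before extraction. Pick about 160 colonies at random for each version, keeping the numbers equal, and grow them for three days in 96-well plates with 200 µL TAP per well. Measure luciferase, subtract the untransformed parent's reading, and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm). The share above background estimates f.

Where most clones of both versions express, enrichment may be needless. Where few do, keep the top five of each. Finding five takes about 5/f colonies, so enlarge both screens equally if either falls short. Expand the clones separately and retest them, as expression can fade quickly. Combine equal cell numbers and prepare DNase-treated RNA. Each pool is one biological sample, so replicate with independent transformations.

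Calculate ΔCq as transgene Cq minus reference Cq, and subtract the original gene's ΔCq to obtain ΔΔCq. The fold change is 2^(−ΔΔCq). It describes top expressers and excludes clones that make RNA without active protein. Present it beside f and the activity of an unselected pool, made by scraping together each version's remaining colonies and growing them overnight.

The evidence for this precaution is narrow, dilution is only the likely cause, and findings differ among laboratories. Check that your amplification stands well clear of parental and no-reverse-transcriptase controls and that mRNA tracks activity in the same cultures.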